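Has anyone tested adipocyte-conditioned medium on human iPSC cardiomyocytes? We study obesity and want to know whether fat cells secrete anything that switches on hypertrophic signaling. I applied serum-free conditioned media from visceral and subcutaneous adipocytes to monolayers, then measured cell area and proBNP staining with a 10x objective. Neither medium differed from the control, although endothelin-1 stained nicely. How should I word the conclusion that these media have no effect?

For now, you can only write that you detected no change by imaging. These cardiomyocytes can raise hypertrophy-associated transcripts roughly two- to fivefold without looking larger or staining more often for proBNP. Your endothelin-1 wells show only that a very large response is visible.

Test both media by RT-qPCR for NPPA and NPPB. Apply nontoxic dilutions for 24 hours, still serum-free, to cardiomyocytes at least 30 days old. Use matched unconditioned medium as the baseline, and spike it separately with 100 nM endothelin-1 and 10 nM bryostatin-1 for strong and moderate controls, keeping solvent equal throughout.

Subtract the mean Cq of two stable references, such as ACTB and 18S, from each target. Relative expression is then 2^−(ΔCq conditioned − ΔCq unconditioned). Repeat across four or five cardiomyocyte differentiations.

Claim inactivity only if both controls respond and both genes' confidence intervals sit wholly below a threshold based on baseline variation. Otherwise, report increased signaling or retest.

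I am extrapolating from limited evidence with defined agonists, so stain the bryostatin-1 wells too and see whether your imaging notices them.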